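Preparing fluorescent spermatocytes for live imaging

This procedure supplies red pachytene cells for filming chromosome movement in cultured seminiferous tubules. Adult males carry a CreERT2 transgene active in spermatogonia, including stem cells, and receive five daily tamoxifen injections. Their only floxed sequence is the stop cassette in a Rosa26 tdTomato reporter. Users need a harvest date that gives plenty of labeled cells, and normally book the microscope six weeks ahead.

1. Confirm the genotype against the colony record. When Cre removes a gene that spermatocytes require, deficient cells can die within days and leave unrecombined cells to dominate later samples. Here it removes only a stop cassette, so labeled cells develop normally and no search for an early collection window is needed.

2. Give the injections and record the last dosing date, so that batches can be compared at the same interval.

3. Harvest at six weeks as usual. Labeled stem cells keep supplying labeled descendants, and the wait allows those descendants to reach pachytene. A shift of a few days to suit the microscope is acceptable.

4. Check a piece of tubule from each male for red fluorescence before setting up cultures, because induction varies between mice. If labeling is sparse, review the dosing and genotype.

5. Fix a spare piece and stain it for SYCP3 and H1t. This confirms that the labeled population includes the mid-to-late pachytene cells you intend to film.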